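A nerve terminal can be silenced by tetanus toxin while its accompanying green marker remains invisible. The toxin is an enzyme, and very little is needed. Anyone who requires a glow before calling a terminal silent will therefore put some silent terminals among the active controls.

In protein biochemistry, a candidate is sometimes admitted to a complex only if capturing either partner brings down the other. Real members often succeed in just one direction, perhaps because subunits separate during capture. In both settings, failing to show one expected sign is mistaken for lacking the underlying property.

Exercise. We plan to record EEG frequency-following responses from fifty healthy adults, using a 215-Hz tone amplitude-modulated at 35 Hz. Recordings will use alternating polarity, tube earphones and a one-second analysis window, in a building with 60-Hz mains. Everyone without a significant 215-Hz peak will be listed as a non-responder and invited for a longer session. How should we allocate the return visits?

Solution. The return list depends on one sign, so it will collect unusual positives along with the negatives. The 215-Hz peak is our green marker, or our reverse capture, while the property of interest is phase locking to any component of the tone. These include sidebands at 215 ± 35 Hz. The list may therefore be too long. The resemblance is logical only, and whereas the neuron experiment needs separate control cultures, our missing evidence would already be in the recording.

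Healthy people sometimes respond detectably at a sideband and not at the carrier, for reasons that remain unsettled. Either counts. Discard 180 Hz, the third mains harmonic, leaving 215 and 250 Hz. For every participant, subtract the polarity averages and compare each target's power with the mean of 20 nearby noise bins. Accept either ratio above 4.05, the threshold corrected for two tests, and estimate false positives on silent epochs. Book return visits only for those who pass at neither frequency, listing them as "not detected".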